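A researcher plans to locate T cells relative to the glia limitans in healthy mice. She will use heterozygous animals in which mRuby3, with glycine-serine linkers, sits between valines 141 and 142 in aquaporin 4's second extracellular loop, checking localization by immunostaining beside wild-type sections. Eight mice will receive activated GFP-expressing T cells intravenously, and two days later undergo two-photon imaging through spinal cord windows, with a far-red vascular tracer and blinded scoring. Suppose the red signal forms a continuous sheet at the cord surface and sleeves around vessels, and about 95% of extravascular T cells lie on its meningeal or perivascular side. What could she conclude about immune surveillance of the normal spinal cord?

The red signal reports tagged aquaporin 4, which concentrates in astrocyte endfeet. An extracellular insertion could impair the channel, but to mislead here it would have to displace the boundary or alter cell entry. Heterozygotes retain a normal allele, and even complete loss of aquaporin 4 leaves the resting barrier largely intact. Continuous sheets and sleeves matching wild-type staining would make serious disruption unlikely, and autofluorescence would not readily reproduce that pattern.

The green signal could be hidden at depth, because myelin scatters light strongly. However, cells just beneath the glia limitans should be nearly as visible as those just above it. If there were no boundary to entry, many should appear there and beside the vascular sleeves, so scattering mainly limits the conclusion to the superficial cord. Window surgery could recruit meningeal cells, but substantial injury would tend to reveal itself through tracer leakage.

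She could conclude that, two days after transfer, activated T cells surveying the imaged healthy cord leave the blood but stay predominantly in meningeal and perivascular spaces, with few entering the parenchyma. This supports the glia limitans as the boundary of routine surveillance, although position alone does not prove that it physically restrains the cells, or that endogenous T cells behave identically.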